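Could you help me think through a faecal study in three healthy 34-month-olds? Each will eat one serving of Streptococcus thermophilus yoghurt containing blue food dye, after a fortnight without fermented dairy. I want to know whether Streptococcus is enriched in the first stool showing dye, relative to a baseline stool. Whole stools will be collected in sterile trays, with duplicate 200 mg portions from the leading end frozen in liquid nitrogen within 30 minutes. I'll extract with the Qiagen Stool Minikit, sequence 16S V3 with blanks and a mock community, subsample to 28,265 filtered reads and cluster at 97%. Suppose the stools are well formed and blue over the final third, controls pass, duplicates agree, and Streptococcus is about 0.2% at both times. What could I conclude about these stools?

The comparison depends on whether the sequenced material travelled through the gut with the yoghurt. A formed stool is not well mixed along its length, and the end passed first generally holds older contents. Here the dye occupies the final third, while both portions come from the leading end. They therefore probably represent food eaten before the yoghurt. Bacteria and dye need not move identically, but the bacteria would have to run about two thirds of a stool ahead of the visible marker, in quantity, for these portions to capture the pulse. That is unlikely. Agreement between duplicates offers no reassurance, since both come from the same place.

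Sensitivity is a smaller concern. At 28,265 reads, 0.2% is about 57 reads, so a severalfold rise would be clear. As a rough estimate, a serving supplies 10^10 to 10^11 streptococci, and 20 g of blue stool contains around 2 × 10^12 bacteria. Even partial recovery could therefore give a visible increase there. Extraction without bead beating can under-represent streptococci, but that would affect both time points, and a passing mock community, if made of whole cells, argues against a severe loss.

The supportable conclusion is that Streptococcus was not detectably enriched in the undyed leading ends. Whether it was enriched in the blue portions, or in these stools overall, remains untested, and the result does not show that the yoghurt organisms failed to pass through. The likeliest explanation is that baseline material was effectively sampled twice. The plan should instead take portions from the blue region, keeping the leading end as an internal comparison, and homogenise the remainder if a whole-stool estimate is wanted. Any rise would indicate more Streptococcus DNA relative to other bacteria, with a species-specific assay needed to assign it to S. thermophilus.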